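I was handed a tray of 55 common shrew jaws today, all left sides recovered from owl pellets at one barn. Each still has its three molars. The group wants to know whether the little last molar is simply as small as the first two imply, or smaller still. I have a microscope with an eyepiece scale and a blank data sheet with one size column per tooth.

Above all, I need to answer the question twice on the same jaws, once by length and once by area. That means redrawing the sheet to hold repeated maximum lengths, repeated maximum widths, and the product of their averages.

One column would hide a choice. If the second molar is relatively broad, it raises the area expected of the third, and a narrow third could miss that target while exceeding its expected length. Area is the inhibitory cascade's original variable, but length may be less tied genetically to body size, so I cannot dismiss either.

For each version I will calculate D = (M3 − 2M2 + M1)/M1 per jaw, then resample jaws for a 95% interval around the mean. Two wholly negative intervals would let me tell the group "smaller still", and two wholly positive ones would mean larger than predicted. Anything else gets two labeled statements and a look at the width ratios before I speculate about development.

Support for reversals is too limited to tell me what shrews will do. My two intervals will be the check.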